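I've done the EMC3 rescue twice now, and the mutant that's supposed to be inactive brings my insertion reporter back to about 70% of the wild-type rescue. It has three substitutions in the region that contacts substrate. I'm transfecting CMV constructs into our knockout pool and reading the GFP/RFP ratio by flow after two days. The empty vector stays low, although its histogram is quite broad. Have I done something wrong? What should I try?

Probably not. My best bet is that the mutant is partly active and CMV overexpression hides the defect. Losing EMC3 also destabilises other EMC subunits, so even a weak mutant can rescue substantially by rebuilding the complex. Sequence the plasmid too, since wild-type contamination could look similar.

The quickest test is to titrate both constructs at 1, 1/5 and 1/25 of your usual dose, keeping total DNA constant with empty vector. Include a BFP marker, compare cells at matched BFP levels, and blot for EMC3 alongside parental cells. If the gap widens near endogenous levels, switch to a weak promoter or lentivirus at an MOI below 0.3, and allow about a week for the complex to recover.

The broad histogram may reflect unedited or in-frame alleles in the pool. That won't explain rescue above empty vector, but it blurs the comparison. Gate on a narrow RFP window, compare medians after subtracting the empty-vector baseline, and use two verified knockout clones if the spread persists.

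If the mutant still gives 70% at endogenous levels, your reporter may simply tolerate those substitutions. Try a strongly dependent client such as squalene synthase, and check which substrate the mutant was originally called inactive against. Failing that, report it as a partial mutant and keep empty vector as your null.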